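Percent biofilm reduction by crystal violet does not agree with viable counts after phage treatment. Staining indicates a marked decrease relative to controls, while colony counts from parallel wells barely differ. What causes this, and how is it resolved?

Most likely the phage is removing matrix without killing many cells. Crystal violet stains matrix and dead cells too, so depolymerase activity can lower staining alone. Expanding halos around plaques support this, and microscopy with matrix and live/dead stains can confirm it.

Alternatively, treated biofilms may disperse better for plating, while clumped controls are undercounted, or loosened biofilm may wash off during staining. Wash both plates identically, scrape and sonicate, and check for clumps. Sampling at 2, 6 and 24 hours will reveal killing followed by regrowth. If your control is heat-inactivated stock, it may itself increase biofilm and exaggerate the reduction. This varies between systems, so check it against plain medium.

Before repeating anything, compare the scales: a 50% reduction is only 0.3 log, easily lost in plating noise. If the gap persists with more replicates, report biomass and viability separately.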